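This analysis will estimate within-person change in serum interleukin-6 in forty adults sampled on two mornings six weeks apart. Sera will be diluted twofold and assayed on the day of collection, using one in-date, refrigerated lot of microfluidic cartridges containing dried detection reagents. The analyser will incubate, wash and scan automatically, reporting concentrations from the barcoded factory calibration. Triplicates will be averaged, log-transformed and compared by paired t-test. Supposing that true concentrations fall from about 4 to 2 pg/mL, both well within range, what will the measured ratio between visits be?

Let's ride along with an IL-6 molecule. It leaves the vein and spends roughly half an hour in clotting blood, surrounded by living leukocytes. Could they add more IL-6? New synthesis takes a stimulus and generally hours, so ordinary clotting and separation should add little. To move our ratio from 0.5 to 0.6, we would need an extra 1 pg/mL at both visits, and nothing here suggests the prolonged warm wait that might supply it.

After the spin, our molecule sits in serum for perhaps a few hours. It is a compact, disulfide-bonded protein that tolerates this well, and it never faces freezing or six weeks of storage. We dilute it twofold, giving about 2 pg/mL at the first visit and 1 pg/mL at the second. Some molecules may be associated with soluble receptor, but any similar fractional under-recovery cancels in our ratio, as does the dilution. Abundant serum protein keeps losses to plastic small.

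Next it enters the cartridge, binds the capture antibody, meets freshly dissolved detection reagent, and is washed and scanned on the same automatic schedule each time. The one thing that differs is that the second visit's reagents are six weeks older, while the factory curve is unchanged. Any loss of response would therefore look like a fall in IL-6. How much would we need? Creating a halving from nothing would take a loss of about half the response. Dried, refrigerated, in-date reagents from one lot should drift by roughly a few percent at most, and even a 5% loss only takes 0.50 to 0.475.

So our molecule arrives intact and is measured on essentially the same scale on both mornings. We expect a second-to-first geometric mean ratio of about 0.5, corresponding to a mean paired difference of about −0.69 in natural logs, and the plan stands as written.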